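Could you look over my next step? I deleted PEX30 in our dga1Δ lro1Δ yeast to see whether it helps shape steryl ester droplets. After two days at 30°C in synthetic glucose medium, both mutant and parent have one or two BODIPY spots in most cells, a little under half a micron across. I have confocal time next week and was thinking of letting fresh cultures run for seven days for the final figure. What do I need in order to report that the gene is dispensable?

Grow the new cultures at 37°C for 24 hours, and skip the seven-day incubation. At 30°C this background forms so few droplets, and such small ones, that removing seipin itself changes little. Your matching images could therefore conceal a real defect. One warm day builds up steryl esters and droplets enough for seipin mutants to show an obvious mixture of tiny and supersized ones.

Set up the parent, pex30Δ, and sei1Δ in the same background, in biological triplicate. Inoculate overnight cultures at OD600 0.1 into inositol-free synthetic medium with 2% glucose, and shake at 200 rpm, with companion flasks at 30°C. Make sure everything reaches stationary phase alive.

From whole-cell stacks, measure roughly 1,500 droplets per genotype and count droplets in 100 or more cells, empty ones included. Compare histograms, since opposite size changes cancel in an average.

You can report no detectable effect if the warmed parent gains droplets, sei1Δ is unmistakably abnormal, and pex30Δ still matches the parent. Word it cautiously, because warming may not expose defects outside the seipin complex equally well.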